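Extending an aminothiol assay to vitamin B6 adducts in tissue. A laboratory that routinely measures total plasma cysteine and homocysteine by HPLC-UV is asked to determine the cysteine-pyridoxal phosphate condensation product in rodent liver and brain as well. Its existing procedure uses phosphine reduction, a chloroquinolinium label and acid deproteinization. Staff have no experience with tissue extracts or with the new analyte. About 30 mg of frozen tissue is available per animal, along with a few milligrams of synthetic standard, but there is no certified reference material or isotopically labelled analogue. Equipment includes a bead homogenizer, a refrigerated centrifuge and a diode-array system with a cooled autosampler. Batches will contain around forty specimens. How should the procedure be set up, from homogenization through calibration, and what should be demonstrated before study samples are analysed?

Keep the existing chemistry, but add a hold of about five hours at room temperature after acidification. The adduct, HPPTCA, is labelled slowly by leftover reagent, probably as acid opens its ring, so injecting or cooling the vials straight away misses much of the signal. That timing applies to plasma with the CMQT label, so find the plateau in each tissue by injecting one extract hourly and again the next day. Run adduct, cysteine and pyridoxal phosphate (PLP) separately to confirm that the adduct gives its own peak.

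For tissue, reasonable starting conditions are these:

- Weigh 20 to 30 mg frozen and add nine volumes of cold 0.2 M phosphate, pH 7.4, containing 1 mM EDTA and phosphatase inhibitors. Work in dim light because PLP is photosensitive.
- Bead-mill twice for 20 seconds, cooling between bursts.
- Immediately reduce and label 50 to 100 µL. Liver homogenate will contain nearly 1 mM glutathione, so keep the label in severalfold excess over thiols plus phosphine.
- Acidify and apply the established hold without neutralizing or removing excess label. Only then spin at 12,000 g for ten minutes and load the cooled autosampler. Monitor near 355 nm and collect spectra.
- Calibrate in pooled liver and brain separately, initially at 1 to 100 µM, with the same hold and allowing for the endogenous signal. Use fresh standard solutions, kept dark at 4 °C for at most four hours, with purity assigned by quantitative NMR if possible.

Before study samples, demonstrate the following in spare tissue:

- Endogenous levels are quantifiable. Test this early, since tenfold dilution may put them below UV range, especially in brain.
- Preparation neither creates nor destroys adduct. Spike cysteine and PLP separately, and compare immediate with delayed processing. If levels shift, try homogenizing directly in cold acid containing the label, then re-establish the room temperature hold.
- The peak is resolved from glutathione, and standard-addition slopes agree across about six animals.
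- Spikes added before homogenization recover consistently, with bias and CV within 15% (20% at the quantification limit) over three days.
- The analyte survives frozen storage, and extracts last a full forty-sample sequence.

Prepare randomized groups of eight to twelve, with pooled QCs throughout. If sensitivity or selectivity falls short, outsource LC-MS/MS of the intact adduct using standard addition.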